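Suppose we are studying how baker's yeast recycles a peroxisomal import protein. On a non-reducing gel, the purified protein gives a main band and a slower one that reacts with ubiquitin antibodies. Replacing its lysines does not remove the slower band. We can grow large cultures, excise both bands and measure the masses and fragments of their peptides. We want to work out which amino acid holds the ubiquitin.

Begin with what reaches the detector. Trypsin leaves ubiquitin's last two glycines on the acceptor, adding 114.0429 Da. A peptide of unmodified mass M carrying z protons therefore appears at

m/z = (M + 114.0429 + 1.00728z)/z.

The remnant supplies another amine, so include charges three and four.

Now let N be the amount of conjugate, f the fraction surviving preparation and e the peptide's detection efficiency. Identification requires N × f × e to exceed a threshold. Dismissing a fragile bond assumes that f is zero, whereas a large N can compensate for a small f. This is why cysteine thioesters, as well as serine esters, can be identified after boiling, electrophoresis and digestion. The procedure follows from these terms.

1. Protect f. Leave out thiol reductants, which cleave thioesters. When N is small, denature in SDS at room temperature, because heat removes some ester-linked ubiquitin.
2. Test survival where N is large and the site is known. Load an E2 and its active-site serine mutant using E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. Prepare no-ATP controls too. This check matters because survival has been documented very narrowly.
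3. Give standards and yeast bands identical treatment. Use trypsin overnight in 50 mM ammonium bicarbonate, followed by extraction with 50% acetonitrile and 5% formic acid. Avoid iodoacetamide, since two adducts equal the remnant's mass.
4. Allow the addition on lysine, cysteine, serine and threonine. Insist on precursor accuracy, fragments that fix the position, and absence from uncharged controls.
5. If the standards are missing, correct the preparation. If only the yeast site is missing, f may still be too small for its N. Reduce alkaline exposure by digesting with Arg-C Ultra and Lys-C at pH 5 and 37 °C for 3 hours. Any gain for diglycine is unestablished, so try both digests on the standards.

Finally, f and e remain unknown. Signal strength therefore cannot give occupancy, and no signal does not imply that N is zero.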